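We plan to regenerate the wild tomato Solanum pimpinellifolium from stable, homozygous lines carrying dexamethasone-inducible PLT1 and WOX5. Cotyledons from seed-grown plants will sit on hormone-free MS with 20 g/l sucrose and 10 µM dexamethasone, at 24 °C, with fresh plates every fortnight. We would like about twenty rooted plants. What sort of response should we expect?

Best answer: People often worry about chimeric starting tissue, but seedlings of a homozygous line carry the construct throughout.

I'd think more about applying the trigger across the whole explant without a break. Many processes deliver less when pushed beyond a moderate level. The mouth bacterium Porphyromonas gingivalis, for instance, can form less attached biofilm from a dense inoculum than from a thin one, for reasons unknown.

Your equivalent of dense seeding is the constant inducer, so I suspect you'll see plenty of growth at a month and few plants afterwards. In cultivated tomato, that medium covers explants with globular structures that never reach the cotyledonary stage. Induction from a bead gives fewer embryos, but they can grow into plants.

That evidence is qualitative and your species may differ, so test it. Load 10 µl beads of 1.6% alginate with 10 µM dexamethasone, and rest one on each cotyledon's upper face, on inducer-free MS. Run solvent beads and a few of your planned plates alongside, and score cotyledonary embryos and rooted plants per explant.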